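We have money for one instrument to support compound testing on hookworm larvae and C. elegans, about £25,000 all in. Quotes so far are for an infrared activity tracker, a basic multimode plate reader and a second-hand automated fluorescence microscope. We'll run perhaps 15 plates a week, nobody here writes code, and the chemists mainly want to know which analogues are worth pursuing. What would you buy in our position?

I'd buy the infrared activity tracker, provided it passes a trial with your hookworm larvae. It gives whole-worm dose responses without coding, and at 30 to 60 minutes per read, 15 plates a week is comfortable.

Make the demonstration a condition of purchase, because infective hookworm larvae can lie still when healthy and give a weak signal. During the trial:

- Start with about 50 to 70 C. elegans L4s per well in 96-well plates, and titrate hookworm larvae from 50 to 200, trying a consistent warm stimulus before reading.
- Compare matched DMSO at 0.5% or less with levamisole and killed worms, reading at 24 and 72 hours.
- Look for a Z′ around 0.5 or better on separate days, and check that it ranks a few of your analogues as scoring by eye does.

The microscope is better if you need morphology or development, but second-hand servicing, licences and image analysis could swallow your budget and time. The plate reader makes sense mainly if you also need enzyme or cytotoxicity assays and can't borrow one.

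If the hookworm signal is poor, use the tracker for C. elegans and score hookworms under a stereoscope. Give the chemists EC50s labelled as motility inhibition, with a reference compound from each run. Paralysed and dead worms read alike, so if killing matters, check your leads on a borrowed microscope with a viability stain validated on live and heat-killed larvae. Spend any remainder testing the best analogues on adult hookworms, since larval potency predicts adult activity imperfectly.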